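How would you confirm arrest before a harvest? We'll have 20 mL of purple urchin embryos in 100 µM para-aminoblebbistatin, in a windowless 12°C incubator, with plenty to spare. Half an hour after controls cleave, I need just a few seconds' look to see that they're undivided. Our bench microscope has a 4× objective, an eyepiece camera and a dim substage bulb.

Any live check puts light on the inhibitor as well as the cells, and enough light can sometimes cancel the effect you came to inspect. This drug is an example despite its photostable reputation: urchin embryos can furrow and divide after 5–7 minutes under intense fiber-optic lamps, apparently because it is inactivated.

That involves strong light for minutes, however. You need seconds of weak transmitted light at low magnification, which is an established way to view these arrested embryos, and your main culture stays in the incubator.

An ordinary spot check will do. Put 200–300 µL on a slide, look, and discard it. Elongated or slightly pinched single cells count as arrested, so if that is what you see, go ahead and harvest.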